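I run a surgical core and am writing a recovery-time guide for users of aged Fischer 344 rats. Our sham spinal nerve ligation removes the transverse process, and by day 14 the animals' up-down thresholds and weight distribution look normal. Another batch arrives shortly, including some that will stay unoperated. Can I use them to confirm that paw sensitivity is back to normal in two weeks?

A quick sign-off could label hyperalgesic rats normal, because thresholds and weight distribution miss exaggerated reactions to painful forces. Evidence comes from young rats and differs among labs, so check your aged animals.

Test operated and unoperated rats at baseline and day 14. Score intensity from 0 (no reaction) to 4 (licking or biting) across filaments reaching about 100 g. Take the area under max(mean score − 1.2, 0) between each paw's baseline threshold and the top filament. Compare operated-side changes with unoperated changes, and declare recovery only if the difference's confidence interval excludes a meaningful excess.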